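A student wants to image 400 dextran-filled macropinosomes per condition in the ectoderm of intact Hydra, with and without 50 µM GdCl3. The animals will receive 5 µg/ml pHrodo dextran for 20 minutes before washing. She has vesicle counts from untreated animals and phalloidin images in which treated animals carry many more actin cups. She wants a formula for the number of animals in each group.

Use N = 400/v for both groups, where v is the control number of filled vesicles per animal in the same imaged area. The reason follows from how each count arises.

Suppose cups start at rate r per imaged area and last for a mean time L. At steady state, a snapshot contains C = rL cups.

Now let a fraction f close successfully. A pulse of length T produces rfT vesicles. If a fraction d remains visible at imaging, the count is V = rfTd.

Substituting r = C/L gives V = CfTd/L. For equal pulses, the fold change in vesicles is therefore the fold change in cups, multiplied by the fold changes in f and d, and divided by the fold change in L.

A cup count supplies only one of those four factors. Doubling lifetime alone doubles cups and adds no vesicles. More initiation can be cancelled by less closure, and poor acidification can dim pHrodo and lower d. In intact Hydra, gadolinium markedly increases cups without detectably increasing filled vesicles, for reasons that remain unresolved. Cutting animals k-fold would thus yield about 400/k vesicles.

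The procedure follows.

1. Measure v in intact animals handled as they will be in the experiment, and round N up. If v were 10, each group would need 40 animals.
2. Lower the treated number only after a cargo pilot shows a gain. Use at least three independent preparations of about ten animals per condition.
3. Pulse both groups in parallel, wash, relax in 2% urethane and image immediately, because urethane is cytotoxic. Analyze animals as nested within preparations.
4. Check vesicle yield in the first treated batch.
5. If the readouts disagree, estimate L and f by filming actin and dextran together, sampling well within a cup's roughly two-minute life. Probe d with a pH-insensitive dextran.

The uptake evidence covers one dose and pulse length, so a modest change remains possible.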